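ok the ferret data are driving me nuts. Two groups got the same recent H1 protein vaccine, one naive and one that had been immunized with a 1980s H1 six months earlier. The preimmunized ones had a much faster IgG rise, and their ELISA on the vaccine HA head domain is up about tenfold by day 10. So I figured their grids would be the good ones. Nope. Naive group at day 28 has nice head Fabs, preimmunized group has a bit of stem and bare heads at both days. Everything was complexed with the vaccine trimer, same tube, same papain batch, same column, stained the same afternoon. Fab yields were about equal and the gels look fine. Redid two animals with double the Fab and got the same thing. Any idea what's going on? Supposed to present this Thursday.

My best bet is that the preimmunized ferrets recalled antibodies to the 1980s head that cross-react weakly with the new one. Avidity lets the vaccine activate those memory B cells and keeps IgG bound in ELISA, but the Fabs may fall off during SEC. The naive animals made antibodies fitted to the vaccine head. Doubling Fab can't fix a fast off-rate, and your naive group argues against a prep problem.

The other good candidate is an epitope exposed on the isolated head but buried in the trimer, such as the conserved head interface. Those antibodies can also split trimers, leaving complexes in fractions you didn't collect.

Before Thursday, I would do these in order:

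- Complex the same Fabs with the 1980s trimer, which recalled antibodies should hold better. Keep the strains separate, since they look alike in stain. Include Fab from just before the recent vaccine, to distinguish boosting from leftover antibody. Head Fabs that appear or increase after vaccination would support recall.
- Compare IgG and Fab binding to the vaccine head and both trimers, ideally by BLI. Faster Fab dissociation from the vaccine strain supports weak affinity, while stable binding to the head alone supports a buried epitope.
- Check later SEC fractions for Fab-bound monomers, and run HAI against both strains if you can.

If affinity is the problem, map both time points on both strains and combine the boosted sites. To catch them on the vaccine trimer, try light glutaraldehyde crosslinking before SEC and stain immediately.

You can already present this as prior immunization changing the response, with a rapid rise in head-binding IgG but only stem Fabs detected on the vaccine trimer. Label imprinting and loss during SEC as working hypotheses, and call head antibodies undetected rather than absent.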